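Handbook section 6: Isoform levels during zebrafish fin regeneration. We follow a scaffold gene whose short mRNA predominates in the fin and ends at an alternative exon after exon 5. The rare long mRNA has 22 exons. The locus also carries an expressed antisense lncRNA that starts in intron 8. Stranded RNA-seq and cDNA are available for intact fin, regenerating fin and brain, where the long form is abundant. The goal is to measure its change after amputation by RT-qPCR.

1. **Put the forward primer upstream of intron 8.** Pair exon 8 with exon 9, for example. The lncRNA promoter may also fire in the sense direction, splicing an unannotated first exon onto exons 9–22. Primers within those exons would amplify identical products from both RNAs, inflating the baseline and muting any induction.
2. **Require a spliced product.** Antisense transcription can overrun its annotation and contribute to single-exon amplicons.
3. **Inspect the fin reads before ordering.** Sense coverage resuming beside the promoter, with a new exon joining the host, marks all later exons as shared. This occurs at mouse cardiac Trdn, but needs checking at our locus.
4. **Run a distal pair alongside.** For each assay, calculate Q = E^(Cq of brain − Cq of fin), where E is the amplification factor per cycle. A much larger distal Q suggests an internal start, which 5′ RACE can confirm. Testing brain alone could hide the problem.
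5. **Verify the full isoform by long-range PCR or western blot.** A single junction may also occur in intermediate isoforms.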